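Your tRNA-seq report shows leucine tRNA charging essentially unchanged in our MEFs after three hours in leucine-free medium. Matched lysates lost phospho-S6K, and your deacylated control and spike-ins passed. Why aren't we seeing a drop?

Most likely the cells have cut leucine consumption enough for protein breakdown to keep the tRNA charged. Losing phospho-S6K fits this, because mTORC1 senses free leucine and can switch off without charging falling. The controls validate the assay chemistry, but not what happened before lysis.

I'd consider these causes, in order:

1. Recycling is meeting reduced demand. Add 100 nM bafilomycin A1 during starvation, which should lower charging if lysosomes are the source. Sample earlier too, since a dip may have recovered by three hours.
2. Leucine is coming from the medium. Ordinary serum at 10% supplies tens of micromolar, so use dialysed serum and wash twice at the switch.
3. The tRNA recharged during harvest. This takes only seconds once translation stops, so aspirate and add cold TRIzol directly, without washes, trypsin or cycloheximide, and keep the RNA acidic.
4. An average is hiding one sensitive isoacceptor. Check each leucine anticodon separately in the existing data first, since that costs nothing.

Before sequencing again, compare fed cells with 30, 60 and 180 minutes of starvation, adding bafilomycin to a second 180-minute dish. Blot for phospho-GCN2 and measure charging by periodate qPCR or acid-urea northern.

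If GCN2 is activated while charging looks flat, suspect the harvest. If both move only with bafilomycin, your result is real, and partial leucyl-tRNA synthetase knockdown is another way to force a drop.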